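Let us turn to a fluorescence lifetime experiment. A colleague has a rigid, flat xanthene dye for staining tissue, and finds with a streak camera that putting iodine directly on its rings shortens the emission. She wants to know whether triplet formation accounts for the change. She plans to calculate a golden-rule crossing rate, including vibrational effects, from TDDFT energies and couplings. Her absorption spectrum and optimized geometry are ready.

Most of us would fit the bright band, settle on B3LYP, and keep the triplets near S1. But look at what we have kept: ππ* states, with spin–orbit couplings of a few wavenumbers.

Now take an electron from iodine's in-plane lone pair. That nπ* state may lie two electronvolts higher, yet it couples by hundreds of wavenumbers, and out-of-plane vibrations lend that strength to the lower states. It also transfers charge, so B3LYP may place it more than an electronvolt too low. Halve the gap and you get about four times the mixing, with no warning in the visible spectrum.

So have her compute ten or so states per spin with ADC(2), continuing upward until every iodine's nπ* states and the first C–I σ* states emerge. She identifies those same states with each functional, including some with half exact exchange, and rejects functionals that sink them. Then she includes the strong partners as intermediate states in her rate expression. This advice rests on few dyes, so she should also check bent geometries against ADC(2).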